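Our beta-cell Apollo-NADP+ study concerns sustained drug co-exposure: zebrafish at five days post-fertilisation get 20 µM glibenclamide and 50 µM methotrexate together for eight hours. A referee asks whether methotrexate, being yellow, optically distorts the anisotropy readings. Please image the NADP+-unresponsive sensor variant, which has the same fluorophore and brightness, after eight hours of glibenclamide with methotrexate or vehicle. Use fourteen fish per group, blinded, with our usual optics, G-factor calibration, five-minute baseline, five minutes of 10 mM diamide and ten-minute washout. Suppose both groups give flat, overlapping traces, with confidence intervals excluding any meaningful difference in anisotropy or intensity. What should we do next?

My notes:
The referee's worry is physically reasonable. Methotrexate absorbs in the near ultraviolet with a tail into the violet, so it could attenuate light, and any fluorescent products could add background with their own polarisation. I need to decide whether flat, overlapping traces would close that off or merely miss it.

Exposure is the first thing I'd question. A brief addition would say little about drug accumulating in tissue, or about metabolites formed over hours. Here, though, the larvae have had the full eight hours, with glibenclamide in both groups, and go through our usual imaging. Whatever builds up in the real experiment should be present. A steady offset would also survive as a gap between groups, so I am relying on their agreement as well as their flatness.

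Is the variant a fair stand-in? It has the same fluorophore and brightness, so absorption and added background should weigh on it to the same degree. Its resting anisotropy may differ from that of the working sensor, and background with just the right polarisation could in principle hide. But enough stray light to matter should show up in intensity, and the intervals exclude a meaningful change there too. Cancellation in both measurements is far-fetched.

Diamide is itself yellow, and it changes the cell's redox state, so an artefact might emerge only during the challenge. Both groups receive it, and the recording covers baseline, treatment and washout without separation. Nor is this a null from too few fish, since fourteen per group, scored blind, gave intervals narrow enough to rule out an effect we would care about. A cuvette spectrum would tell us less than this measurement in the islet.

With that result, I'd write the response and run nothing further. It will show the traces and the between-group differences with their intervals, stating that methotrexate caused no meaningful optical distortion under our exposure and imaging conditions. I'm highly confident that answers the point the referee raised.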